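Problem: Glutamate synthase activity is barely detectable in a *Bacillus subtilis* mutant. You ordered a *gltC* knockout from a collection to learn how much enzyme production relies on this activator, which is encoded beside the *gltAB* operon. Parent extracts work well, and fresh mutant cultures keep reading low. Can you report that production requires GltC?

First establish which DNA is missing. Find the construction primers' homology arms in the parent genome, or sequence both cassette junctions. Everything between the arms was replaced, so compare that interval with the current annotation on both strands. If it reaches *gltAB* or its control region, activity could vanish even if GltC contributed nothing, and every repeat would agree. In that case, report a combined disruption. Make a smaller deletion within *gltC* that spares those sequences, verify its junctions, and assay again. If the operon and its controls are intact, proceed.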